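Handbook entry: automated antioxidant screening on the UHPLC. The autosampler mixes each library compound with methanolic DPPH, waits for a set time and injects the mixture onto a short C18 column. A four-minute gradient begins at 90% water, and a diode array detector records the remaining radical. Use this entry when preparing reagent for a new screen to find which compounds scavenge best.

1. Run DPPH alone from 0.5 to 3 mM with the screening gradient and injection volume. Watery gradients reduce the radical even in short runs and can erase its peak at plate-assay strength.
2. Divide the radical area (517 nm) by the earlier DPPH-H area (330 nm). This ratio climbs with concentration while system losses dominate.
3. Screen at a final concentration where the ratio has flattened, after excluding detector saturation, which can mimic flattening. Treat 2.5 mM as a first guess, because that figure rests on a single column.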